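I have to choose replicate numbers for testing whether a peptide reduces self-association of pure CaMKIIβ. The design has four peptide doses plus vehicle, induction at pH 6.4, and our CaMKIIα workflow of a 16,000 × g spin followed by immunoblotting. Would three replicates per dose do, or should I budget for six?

Either number assumes that a workflow built around one target gives a signal with another. Below its detection threshold, however, a real response barely differs from a blank. Tumour cell counts suffer this when a stain validated on cells with abundant marker misses sparsely marked ones.

My vehicle samples would be those missed cells. With almost no induced pellet to reduce, even an effective peptide would seem useless, and six replicates would mostly refine the background.

The force must change first. β clusters, probably smaller or less dense than α's, largely escape 16,000 × g. I'll pre-clear at 100,000 × g for 45 minutes, then pilot induced and non-induced samples at 100,000 × g for 30 minutes, both at 4 °C. The gap between their pelleted fractions, and its scatter, will set my replicate number.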